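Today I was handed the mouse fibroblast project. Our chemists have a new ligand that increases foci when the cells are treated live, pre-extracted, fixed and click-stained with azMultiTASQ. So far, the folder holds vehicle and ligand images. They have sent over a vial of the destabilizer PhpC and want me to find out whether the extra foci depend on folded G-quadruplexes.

Ordinarily I would add PhpC to the ligand and look for fewer spots than with ligand alone, but that could miss real suppression. With this stain, PhpC can itself add foci, perhaps half again as many in nuclei and severalfold more in cytoplasm. The evidence is slim and may not carry over to mouse cells, so I need my own PhpC-only coverslips.

That means running four groups together: vehicle (V), ligand (L), PhpC (P) and both (PL). I'll give 20 µM PhpC an hour's head start, then allow four hours with the lowest subtoxic ligand dose that reliably works. I'll score the two compartments separately at fixed thresholds, leaving out nucleoli.

What I'm really asking is whether the ligand adds less on top of PhpC. Each independent repeat gives me R = (PL/P)/(L/V), and I'll test whether log R is below zero, provided L/V clearly exceeds one. A large P could flatter that ratio, so I also need PL − P below L − V, with spots still resolvable. P/V gets its own plot.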